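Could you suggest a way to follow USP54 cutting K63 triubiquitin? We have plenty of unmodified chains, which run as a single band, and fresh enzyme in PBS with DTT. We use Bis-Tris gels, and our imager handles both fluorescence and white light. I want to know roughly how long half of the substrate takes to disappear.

Contaminating short chains could be mistaken for products, but your single band answers that concern.

Choosing a readout often means putting a reporter into the reaction, and anything that meets a working enzyme may change its speed. USP54 is a case in point: the dye FlAsH impairs it, so FlAsH-labeled chains give low rates. Someone who needed to identify the bond cut would use TAMRA–maleimide on the proximal ubiquitin, and check it against unlabeled chains.

Your chains carry nothing, however, and a rough half-time requires only that you distinguish three ubiquitins from two or one. An ordinary stained gel does that.

Mix 3 µM chains with 300 nM USP54 in PBS with 5 mM DTT at room temperature. Sample from 1 to 60 minutes, run a 4–12% gel and stain with Coomassie. Fit the fraction of triubiquitin remaining to exp(−k_obs·t), and take 0.693/k_obs as your apparent half-time.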